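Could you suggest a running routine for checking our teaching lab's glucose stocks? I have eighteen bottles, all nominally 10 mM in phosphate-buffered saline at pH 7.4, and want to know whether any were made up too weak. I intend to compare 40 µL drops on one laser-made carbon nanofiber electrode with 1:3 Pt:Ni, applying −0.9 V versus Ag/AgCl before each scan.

Add a step between bottles, or good stocks could look weak simply because they came last. On reuse in neutral buffer, this electrode loses glucose oxidation current, and your −0.9 V pulse will not stop that. When each scan finishes, keep the drop on and hold at −0.2 V versus Ag/AgCl for 60 s, which preserves the response better than 0 or +0.2 V. Then change the drop. Dilute the stocks fivefold, since even the anodic-to-cathodic peak ratio is linear only to about 4 mM, and give every stock and standard that same hold.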